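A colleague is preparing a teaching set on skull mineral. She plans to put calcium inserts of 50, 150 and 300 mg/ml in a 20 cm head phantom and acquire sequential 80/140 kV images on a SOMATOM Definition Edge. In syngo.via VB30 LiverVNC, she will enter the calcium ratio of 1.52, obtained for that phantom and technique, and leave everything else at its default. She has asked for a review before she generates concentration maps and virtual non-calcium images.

The plan is sound. The default worth examining is the iodine beam-hardening correction, which treats the entered ratio as a head-sized value and adjusts it for the size of the object as though the material were iodine. In an abdomen, that adjustment is too strong for calcium, so sequential scans retain calcium in the virtual non-calcium image and read about a fifth low. Abdominal or split-filter calcium work therefore calls for disabling the correction and using a ratio matched to size and technique.

Her phantom, however, is 20 cm across, and her scans are sequential. She is already at the size the software assumes, which leaves almost nothing for it to adjust. Her value of 1.52 is also the right slope of low-energy against high-energy HU for calcium under those conditions.

She should centre the phantom, enter 1.52, keep the correction enabled and read each insert from a region well inside its edge. I recommend that she go ahead as written.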